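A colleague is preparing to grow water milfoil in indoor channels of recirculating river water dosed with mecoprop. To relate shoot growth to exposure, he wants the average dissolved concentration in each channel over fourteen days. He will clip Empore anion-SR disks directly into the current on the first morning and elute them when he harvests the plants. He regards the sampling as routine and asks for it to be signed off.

An unprotected anion-SR disk can start to weaken after about seven days in circulating river water, only halfway through this experiment. That is an informal finding rather than a well-tested one, but it concerns laboratory conditions much like his. The extract could still be fine, yet he risks having disks that are difficult to unclip, dry and elute.

He should mount each disk behind a 0.2 µm polyethersulphone membrane. This inexpensive layer takes up almost no mecoprop and introduces no appreciable lag. It also suits his purpose, because exposed disks can near equilibrium faster and give less consistent results.

The schedule needs changing too. Even behind a membrane, mecoprop can be halfway to equilibrium, the usual limit for assuming linear uptake, in about six days at 16–18 °C and 0.5 m/s. In practice it stays close to linear for around ten, which still falls short of his harvest.

Approve the plan with covered disks, replaced on day 7, and have him average the two weekly concentrations using a sampling rate for covered disks.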